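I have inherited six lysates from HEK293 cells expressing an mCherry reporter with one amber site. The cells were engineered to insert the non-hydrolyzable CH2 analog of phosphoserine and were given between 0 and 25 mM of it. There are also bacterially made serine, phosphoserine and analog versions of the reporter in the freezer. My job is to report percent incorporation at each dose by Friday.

Most people would try a long Phos-tag run, expecting from pKa that the analog will fall between serine and phosphoserine. But it can lag far behind both, and a long run could smear away my signal. I'll start with an 8% gel at 25 mA for 100 minutes and let serine and phosphoserine overlap. That order isn't established for every protein, so my three standards go alongside. I'll blot the whole resolving gel and score the high, analog-dependent band as upper / (upper + lower). If it smears, I'll stop sooner.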